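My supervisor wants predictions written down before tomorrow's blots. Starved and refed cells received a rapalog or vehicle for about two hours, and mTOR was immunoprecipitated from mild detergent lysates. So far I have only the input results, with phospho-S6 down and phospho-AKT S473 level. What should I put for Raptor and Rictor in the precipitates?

I will predict that both fall below vehicle. Level phospho-AKT tempts me to call Rictor unchanged, but selective signaling does not imply selective recovery after lysis. Everolimus can lower both partners while sparing S473, and ATP-competitive inhibitors can suppress S473 while barely affecting either partner. I will calculate each partner over precipitated mTOR, divide drug by vehicle, and call any drop reduced recoverable association. The evidence spans few cells and buffers, so I will test my prediction across at least four matched replicates.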